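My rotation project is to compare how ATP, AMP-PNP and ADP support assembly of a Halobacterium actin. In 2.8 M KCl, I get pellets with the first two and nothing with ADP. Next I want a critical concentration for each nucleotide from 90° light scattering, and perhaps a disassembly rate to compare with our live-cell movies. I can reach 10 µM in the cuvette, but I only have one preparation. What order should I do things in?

Begin by finding out whether the instrument can see your polymer. Pellets do not guarantee that, and without a crowding agent all three nucleotides might look equally inactive.

Spend a little protein on 10 µM reactions containing either no PEG or 17.6% PEG 8000. Give each condition 3 mM MgATP or matched ADP, and prepare blanks without protein. You want a strong ATP response with ADP near background and no KCl crystals, which PEG can promote. That percentage has support from only one actin, so adjust it, or drop PEG if it proves unnecessary.

Then titrate protein for each nucleotide at identical PEG and salt levels. Extend the AMP-PNP series well below 1 µM, as its threshold may be severalfold lower. Leave the tubes for three hours at 37 °C, measure at 315 nm and check later that readings have settled. Fit blank-corrected values to I = b + m·max(0, C − Cc), where C is total protein. Check each apparent Cc against pelleting without PEG.

Take disassembly rates from your movies, because PEG can stabilize polymers that turn over in cells.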